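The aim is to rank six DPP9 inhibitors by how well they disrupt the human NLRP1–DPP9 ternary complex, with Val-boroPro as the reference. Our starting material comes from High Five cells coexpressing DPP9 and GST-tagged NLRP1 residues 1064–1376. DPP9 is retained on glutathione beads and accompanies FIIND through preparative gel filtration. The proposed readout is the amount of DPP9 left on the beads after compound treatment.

**Material.** The preparation must be rebuilt before any ranking. FIIND remains one stable particle after autocleavage and sheds too little UPA to fill DPP9's active site. The present copurification probably reflects binary binding, which survives Val-boroPro, so effective compounds could score as inactive. We will coinfect with DPP9, GST–FIIND (M1184V, to limit oligomers), and SUMO–UPA joined directly at residue 1213. After GST capture and tag removal, we will collect gel filtration fractions clear of the void and oligomers.

**Qualification.** Because other groups report mixed outcomes, the analyst will compare preparations with and without SUMO–UPA by SEC–MALS at 0.5–1 mg/ml. Without it, the weak complex should dissociate, leaving DPP9 dimer at 190–200 kDa. With it, we expect a double peak, whose parts will be fitted separately. Testing proceeds only if the earlier part is about 250–265 kDa.

**Endpoint.** Loss of that heavier species will replace bead retention as the primary readout. We will titrate each compound at fixed protein concentration and incubation time, normalize to vehicle, and rank by the concentration that halves the leading peak's area. Close rankings will remain provisional because the peaks overlap.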